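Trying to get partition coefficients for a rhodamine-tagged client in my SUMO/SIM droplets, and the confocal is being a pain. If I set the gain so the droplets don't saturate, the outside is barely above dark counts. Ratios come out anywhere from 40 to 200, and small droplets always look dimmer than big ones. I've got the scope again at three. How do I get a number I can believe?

Measure the two phases separately, since your outside signal is too close to background and blur dims the small droplets.

1. Before three, spin down a sample and keep the supernatant. Prepare client dilutions in the same buffer and an unlabeled blank.
2. Image droplets in a passivated chamber with a 1 Airy unit pinhole. Use only centers of droplets large enough that intensity no longer depends on size, usually above 5 µm.
3. Image the supernatant at higher power or gain with frame averaging, keeping the offset from clipping zeros.
4. Run blanks and standards at both settings, convert to concentrations and divide.

If the supernatant is still too faint, use a plate reader. Check for free rhodamine too, because even a little lowers the ratio substantially.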